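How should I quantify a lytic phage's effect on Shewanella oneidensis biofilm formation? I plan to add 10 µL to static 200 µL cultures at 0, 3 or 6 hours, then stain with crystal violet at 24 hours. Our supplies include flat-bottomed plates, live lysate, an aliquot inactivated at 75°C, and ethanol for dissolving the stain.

Best answer: Think about what will define "no effect". A mock treatment can produce part of the response you're seeking, leaving less to detect. In Chlamydia-infected cells, merely changing the medium to deliver a drug weakens the histone methylation that the drug is supposed to reduce.

Your inactivated aliquot is the obvious mock, but heated stock can itself increase biofilm. Using it as the baseline could mask stimulation by live phage or suggest inhibition that isn't there. No one knows the mechanism, and results across labs are mixed, so test your own stock.

At every addition time, run live stock, identically diluted heated stock and plain medium, 10 µL each. Subtract blanks and divide by the plain-medium wells. Report heated stock as its own treatment, checking whether its ratio exceeds one.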